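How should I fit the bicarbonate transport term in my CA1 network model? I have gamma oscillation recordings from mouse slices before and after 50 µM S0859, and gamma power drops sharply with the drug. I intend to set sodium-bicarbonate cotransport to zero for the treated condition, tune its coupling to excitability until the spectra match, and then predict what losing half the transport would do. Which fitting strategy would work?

Measure GABA-A conductance under your drug treatment before fitting anything. S0859 at 50 µM can eliminate postsynaptic GABA-A responses within minutes while glutamatergic currents persist. Gamma depends on fast inhibition, so your optimiser could assign lost synaptic conductance to the transport term. You would get a convincing fit and a wrong prediction for partial transporter loss.

The block rests on limited culture evidence, and its potency in slices is unknown. Patch cells in tetrodotoxin with defined chloride and strong pH buffering, apply isoguvacine at several voltages, and fit I = g(V − E_GABA) before and during exposure. Changed anion gradients mainly move E_GABA, whereas receptor inhibition lowers g. If g drops more than in vehicle, include that drop in your model's inhibitory synapses, and test whether a matching gabazine block reduces gamma similarly.

Constrain the transport term with pH recovery and oscillation data from a knockdown or deletion that leaves GABA-A conductance intact. Your present spectra cannot separate the two mechanisms, whichever optimiser you choose.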